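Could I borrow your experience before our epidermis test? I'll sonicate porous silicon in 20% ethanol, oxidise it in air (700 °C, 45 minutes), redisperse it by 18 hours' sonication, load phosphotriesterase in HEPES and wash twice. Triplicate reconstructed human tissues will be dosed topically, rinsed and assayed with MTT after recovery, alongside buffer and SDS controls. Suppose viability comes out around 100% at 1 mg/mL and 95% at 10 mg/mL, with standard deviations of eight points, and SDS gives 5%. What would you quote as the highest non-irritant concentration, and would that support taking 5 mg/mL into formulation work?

Let's start with what the assay assumes. It was built around ordinary chemicals that rinse away and leave living cells as the only source of purple formazan. Freshly etched porous silicon can break that assumption, because its silicon hydride surface reduces MTT directly.

Our particles, though, have spent 45 minutes in air at 700 °C, which removes those hydrides and grows an oxide layer. Long sonication could expose some remaining silicon core, but fresh surfaces also tend to reoxidise during dispersion and aqueous loading. We then rinse the tissue, and any residue sits mainly on the stratum corneum while MTT arrives from underneath.

Now we can size the error. The irritation boundary is 50% viability, so to disguise an irritant as 95%, that sparse, passivated residue would need to supply at least 45% of a healthy tissue's signal. It would also have to offset the damage closely enough to leave both doses near 100%. That is unlikely. The customary cell-free MTT check can document this, with killed tissues needed if it turns purple.

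The SDS result shows that the tissues respond to injury. The five-point difference between doses is within the scatter, and both means are far above the boundary.

We can quote 10 mg/mL as the highest concentration tested, and non-irritant under these conditions, without implying that irritation begins there. That supports taking 5 mg/mL into formulation work, since it lies between two passing doses. The finished formulation will need its own test, because the vehicle can change penetration and irritation.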